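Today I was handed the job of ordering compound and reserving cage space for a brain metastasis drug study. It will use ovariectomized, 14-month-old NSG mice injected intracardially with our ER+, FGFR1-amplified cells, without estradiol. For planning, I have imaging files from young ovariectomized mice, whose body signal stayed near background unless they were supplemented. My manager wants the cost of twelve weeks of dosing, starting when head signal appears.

My costing depends on how long these animals can stay on study, and the young curves cannot tell me. Old mice can grow ER+ metastases in body and brain with neither ovaries nor added estradiol, so I should assume most will develop systemic disease. That could force euthanasia well before dosing ends. I will fund an aged pilot first, with separate head and body measurements and humane limits for overall burden, since evidence across lines is thin. The interval between detectable brain disease and those limits will set our dosing window and order.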